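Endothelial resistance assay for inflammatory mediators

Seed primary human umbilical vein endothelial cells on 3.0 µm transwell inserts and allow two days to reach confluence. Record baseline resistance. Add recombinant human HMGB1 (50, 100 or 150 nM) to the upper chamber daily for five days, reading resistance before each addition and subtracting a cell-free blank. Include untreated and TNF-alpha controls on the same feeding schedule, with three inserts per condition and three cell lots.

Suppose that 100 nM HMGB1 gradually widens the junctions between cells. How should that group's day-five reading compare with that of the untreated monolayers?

The 100 nM group should have a lower blank-corrected resistance on day five than the untreated monolayers. Most of the measuring current passes between endothelial cells, so wider junctions give ions an easier path. Because the widening is gradual, the two groups should start at similar baselines and separate over successive readings, with HMGB1 moving in the same direction as the TNF-alpha control. The size of the drop cannot be predicted from the information given.

Dead cells leaving holes would also lower resistance, so it is reasonable to ask whether the dose is toxic. For a protein of about 25 kDa, 100 nM is roughly 2.5 µg/ml, within the range ordinarily used to activate endothelial cells, where the expected response is signalling and junctional rearrangement rather than widespread killing. More decisively, junctional widening is the premise here, and any accompanying cell loss would only deepen the fall. It could not reverse or cancel the predicted difference.

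The untreated inserts share the same time in culture and feeding schedule, so they account for ordinary drift. Subtract the cell-free blank, multiply by membrane area to obtain Ω·cm², and express each insert relative to its own baseline. Average the three inserts within each cell lot, then compare treatments across the three lots. On that scale, the 100 nM monolayers should retain a smaller fraction of their starting resistance at day five, reflecting a leakier barrier.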